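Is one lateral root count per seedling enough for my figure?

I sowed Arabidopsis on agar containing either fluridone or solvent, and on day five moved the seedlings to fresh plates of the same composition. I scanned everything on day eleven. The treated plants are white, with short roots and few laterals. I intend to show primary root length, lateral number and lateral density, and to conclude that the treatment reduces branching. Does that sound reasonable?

Yes, whole-root scoring suits this experiment.

It becomes misleading when seedlings first grow without fluridone and are then moved onto it. The root they already have gains laterals, while root formed afterwards makes fewer, so the two stretches must be counted separately or they can cancel. Your seeds germinated on the inhibitor, and the move on day five only renewed their medium. There is no stretch of previously untreated root, so the tip position that day marks no change in exposure.

You can go ahead as follows.

1. Trace each primary root from the root–shoot junction to the tip and record its length.
2. Count all emerged laterals, using the same criterion for emergence in both groups. Keep seedlings with none in the count data.
3. Measure from the junction to the youngest emerged lateral and divide the count by that distance. This gives density without the unbranched tip. It is undefined for roots with no laterals, so report the proportion of those separately.
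4. Compare length, number and density with the solvent controls of the same age. Seedlings on one plate share conditions, so analyse plate means or include plate as a random effect.
5. Plot the three measurements side by side, so readers can see whether the treated plants have a shorter branched region, more widely spaced laterals, or both.

Having fewer laterals is what you would expect of plants short of carotenoids from the start, and carotenoid-deficient mutants have fewer too. If the comparison supports what you see, say that continuous growth on fluridone reduced the number of emerged lateral roots, and state in the legend that exposure began at sowing. Avoid assigning the effect to one hormone from these data alone, because fluridone blocks carotenoid synthesis upstream of several signals.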